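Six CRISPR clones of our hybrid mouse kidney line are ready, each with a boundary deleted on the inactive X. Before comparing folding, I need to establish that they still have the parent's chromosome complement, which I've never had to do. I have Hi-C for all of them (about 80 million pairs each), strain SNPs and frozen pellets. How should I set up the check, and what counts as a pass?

Use the Hi-C you already have as a copy number assay, but judge the X from interchromosomal (trans) pairs only. Cis pairs can overcount the inactive X, possibly because of its folding, so your edits could mimic a gain even relative to the parent. Compare each clone with the parent, ideally at the passage you edited. If the parent lacks Hi-C, sequence pellet DNA from all seven lines at about 1x instead.

Count deduplicated read ends in 1 Mb bins without matrix balancing, which erases copy number differences. Divide by the parent and set the autosomal median to one. Then count each strain's alleles in 5 to 10 Mb bins, using an N-masked genome and SNPsplit. Scan the maps for new interchromosomal blocks too, which reveal translocations.

For the X, keep trans pairs with MAPQ at least 30 at both ends, drop those joining the two Xs, and assign each end by its own SNPs. Divide the inactive/active count ratio by the same strain ratio summed over autosomes, excluding outliers.

As a working pass, I'd want that ratio near 1, within the autosomal spread, every chromosome within 5% of the parent, allele fractions within about two percentage points, no new multi-megabase steps and no new translocations. On a diploid background, a trisomy gives 1.5 in coverage and a monosomy 0.5, while smaller shifts suggest a mixed culture. Changes below about 10% of cells can slip through.

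Look hardest at the inactive X, especially from the cut site to the telomere, since Cas9 can cause distal loss. Trans counts may miss low-level mosaicism or respond to folding too, so settle borderline results by ddPCR or sequencing of pellet DNA.

Ratios miss whole-genome doubling, so check DNA content by propidium iodide flow or count 20 metaphase spreads when you next thaw cells. Replace or subclone any failures.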